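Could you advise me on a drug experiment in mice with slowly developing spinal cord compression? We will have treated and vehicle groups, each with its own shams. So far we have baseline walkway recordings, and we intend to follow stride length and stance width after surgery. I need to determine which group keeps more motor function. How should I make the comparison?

Most people would start by calling the group with shorter strides and a wider stance weaker. However, sore mice also walk that way. A drug that preserves movement while increasing pain could therefore look harmful.

Add sensory tests for all groups at baseline and every two weeks. After an hour of acclimatization, count withdrawals to ten touches per paw with a 0.4 g von Frey filament, and average three tail flick latencies.

At the endpoint, measure swim speed in water at 25–30°C, where the paws bear little load. Use only continuous swims without wall contact. Train and test on the accelerating rotarod at this stage too, since earlier practice might act as rehabilitation.

Rank motor capacity by these two tests relative to matched shams, reporting gait and pain separately. Worse gait with greater sensitivity and better performance suggests guarding, whereas worse gait with poorer performance supports weakness. Evidence for the guarding explanation is limited, so check whether a non-sedating analgesic improves the gait.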